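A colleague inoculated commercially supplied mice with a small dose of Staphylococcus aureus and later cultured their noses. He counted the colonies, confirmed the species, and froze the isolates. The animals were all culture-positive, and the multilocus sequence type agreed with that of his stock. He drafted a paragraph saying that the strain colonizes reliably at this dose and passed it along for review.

The conclusion is premature. Commercial mice can harbor S. aureus of the inoculum's sequence type, even ST8, and may yield only that resident, so complete failure could produce these same cultures. He should sequence the spa repeats of several isolates per mouse beside his stock. Mismatches indicate another strain. Because he took no baseline cultures, matches need genome comparison or a validated strain-specific marker. Until then, he should report carriage of unconfirmed origin. In future, he should culture noses and feces from every shipment before dosing and separate carrier cages.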